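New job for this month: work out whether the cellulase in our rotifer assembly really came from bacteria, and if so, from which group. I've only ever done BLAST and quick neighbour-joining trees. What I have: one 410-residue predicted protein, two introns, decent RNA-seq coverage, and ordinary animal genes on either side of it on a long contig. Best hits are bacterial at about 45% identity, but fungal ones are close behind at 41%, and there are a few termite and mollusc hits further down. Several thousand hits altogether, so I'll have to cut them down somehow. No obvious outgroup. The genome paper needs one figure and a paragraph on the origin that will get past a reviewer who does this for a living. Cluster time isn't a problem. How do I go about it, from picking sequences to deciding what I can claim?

Your introns and flanking genes argue against contamination, but 45% versus 41% cannot identify a donor, so build a maximum likelihood tree.

Identify the family with dbCAN. Search bacteria, fungi, animals and protists separately, then reduce to about 300 sequences using CD-HIT at 70% and a FastTree pass, retaining the nearest relatives and all rotifers. Align catalytic domains with MAFFT L-INS-i, trim lightly, and run IQ-TREE with -m MFP -B 1000 -alrt 1000. Repeat with LG+C60+F+G, and AU-test constrained animal and fungal placements.

Where internal branches are short, fast lineages can attract each other, leaving slow ones grouped by ancestral similarity. Rank lineages by unique substitutions at conserved columns. If yours and its neighbours share either extreme, seek shared indels before trusting even high support.

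Show the tree coloured by taxonomy, midpoint-rooted for display only. Claim bacterial origin if your protein passes this check, nests within bacteria (ultrafast bootstrap at least 95) and the alternatives are rejected. Name a donor only if successive neighbouring branches belong to one group. Otherwise, write "donor unresolved".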